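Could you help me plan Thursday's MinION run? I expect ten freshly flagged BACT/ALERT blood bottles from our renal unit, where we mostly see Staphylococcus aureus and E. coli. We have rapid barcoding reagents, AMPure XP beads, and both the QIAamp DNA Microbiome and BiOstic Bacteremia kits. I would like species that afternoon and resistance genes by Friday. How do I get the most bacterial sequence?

Put 1–1.5 mL of untreated broth directly through the BiOstic kit, with no host-removal step beforehand. Its inhibitor removal is what you need. DNA from a flagged bottle is usually about two-thirds microbial already, so the Microbiome kit's depletion could give you only around 1.6 times the data, and it may leave impurities that ruin the flow cell.

Next, measure concentration by fluorometry and check purity. Any extract with A260/230 under 2.2 or A260/280 under 1.8 gets a 1.8× bead cleanup. Omit it if it fails again, since it endangers the other nine. Barcode 200 ng each, include a negative control, run without adaptive sampling and filter human reads afterwards.

Species should usually emerge within an hour. For resistance genes, continue until each organism's bases total 25 times its genome size, which may take 20 hours for E. coli. Confirm with routine identification and susceptibility tests.

Depletion does not fail in everyone's hands, but you are unlikely to need it. Thursday's human fraction and coverage will tell you.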